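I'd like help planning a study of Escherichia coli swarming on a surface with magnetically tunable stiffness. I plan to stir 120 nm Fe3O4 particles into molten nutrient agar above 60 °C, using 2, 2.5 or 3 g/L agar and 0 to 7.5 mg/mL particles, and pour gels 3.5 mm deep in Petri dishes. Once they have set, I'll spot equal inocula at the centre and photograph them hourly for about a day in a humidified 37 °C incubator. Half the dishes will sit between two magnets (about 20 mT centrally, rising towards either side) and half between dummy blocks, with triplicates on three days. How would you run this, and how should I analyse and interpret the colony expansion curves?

Because the field rises towards each magnet, the particles feel an outward pull, which raises the question of whether the gel stays uniform. Diffusion alone cannot unmix an even suspension. Magnetic drift could, at roughly millimetres to a centimetre per day for a free particle in water, assuming a gradient near 1 T/m. However, magnetite stirred into salty medium forms clusters, and the agar sets around them before the field is applied. The pull on a micron-sized cluster is well below a piconewton, too little to tear it through the network. Redistribution is therefore unlikely to shape your curves.

Disperse the particles well, pour equal volumes and cool promptly. Standardise drying time and inoculum growth phase, randomise incubator positions, and match magnet and dummy holders. Run every formulation in both holders, including particle-free agar. Use oblique lighting for the dark gels, and photograph every 30 minutes early on, as fronts can advance several millimetres per hour. Measure each formulation's modulus at 37 °C with and without the field, so that you know how much stiffening you achieve.

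Convert colony area to equivalent radius, then extract the lag and the slope of the linear phase, stopping before the front nears the wall. Fit speed against agar, particle concentration, field and their interactions, with day as a block and one value per plate. Show all three daily means.

Expect slower expansion with more agar. The key comparison is magnet versus dummy within each formulation. Slowing that grows with particle loading, tracks the measured modulus and disappears without particles supports a response to magnetically altered gel mechanics. At 2 to 3 g/L, E. coli mainly swims through the agar's pores, so report this as soft-agar migration. True surface swarming usually needs about 4.5 to 6 g/L.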